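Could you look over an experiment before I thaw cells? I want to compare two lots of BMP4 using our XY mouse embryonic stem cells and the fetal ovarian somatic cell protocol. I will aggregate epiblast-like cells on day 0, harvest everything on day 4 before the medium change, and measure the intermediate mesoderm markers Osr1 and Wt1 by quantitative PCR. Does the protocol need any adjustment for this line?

Run the protocol as written, and change only the BMP4 lot. Keep CHIR99021 at 14 μM for the first two days, and use the same KnockOut Serum Replacement concentration throughout. Split one preparation of epiblast-like cells between the lots, harvest both at the same hour, and normalize Osr1 and Wt1 to stable reference genes. Repeat with independent differentiations so that you can tell a lot effect from ordinary variation between runs.

An XY line does need an adjustment when the aim is to obtain Sertoli-like cells later on. Left in the ovarian conditions, the cells become female-like despite their Y chromosome, and more FGF9 does not notably help. For that purpose, you would add 20 μM IWR1 on day 4 and confirm on day 8 that Amh is higher and Foxl2 lower than with vehicle.

Your cells, however, are collected before that addition would be made. Up to then, the testicular and ovarian recipes follow the same course, and your markers concern an earlier stage than the choice of gonadal sex. Go ahead with the standard protocol.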